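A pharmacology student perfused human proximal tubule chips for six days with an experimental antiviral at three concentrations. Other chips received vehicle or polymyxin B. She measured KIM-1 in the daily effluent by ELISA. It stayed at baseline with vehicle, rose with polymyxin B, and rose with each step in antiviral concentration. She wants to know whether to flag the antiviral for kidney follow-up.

Effluent KIM-1 appears only when cells both express and shed it. Injury can occur without that response, so the marker can stay flat at ten times a cell-killing concentration, even while polymyxin B raises it. It follows that a no-injury claim needs viability counts in the chips and confirmed exposure.

Here, however, the antiviral itself raised KIM-1, so there is no negative to validate. Compare each concentration with vehicle as usual, treating chips as replicates. If the rise exceeds chip-to-chip variation, report an injury signal and flag the compound.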